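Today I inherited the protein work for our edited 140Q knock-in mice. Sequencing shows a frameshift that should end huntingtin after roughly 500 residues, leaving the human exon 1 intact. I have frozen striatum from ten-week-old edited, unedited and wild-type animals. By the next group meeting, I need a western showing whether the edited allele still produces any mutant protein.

Ordinarily I would probe PVDF with 1C2 and inspect the predicted size, but all three choices could mislead me. This allele may yield only an exon 1-sized product, which PVDF can lose and 1C2 can miss. I'll use nitrocellulose and mEM48 to catch soluble protein and aggregates. Despite the longer reading frame, I'll look near 50 kDa on gradient Tris-glycine (nearer 100 on Tris-acetate), beside exon 1 transgenic lysate with a similar repeat. Because reports conflict, I'll test both antibodies, using wild type to exclude IgG heavy chain.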